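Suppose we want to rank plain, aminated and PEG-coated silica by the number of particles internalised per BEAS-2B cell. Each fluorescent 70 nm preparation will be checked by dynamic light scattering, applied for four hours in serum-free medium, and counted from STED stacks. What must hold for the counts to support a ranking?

A spot count depends on dips in intensity between neighbouring objects. Micrometre-sized clumps erase those dips and saturate the detector. Serum-free silica produces such clumps on A549 cells even when light scattering indicates good dispersion, so countability must be judged on cells. With 10% fetal bovine serum, A549 cells show discrete spots, but BEAS-2B cells and each coating need not follow suit. Therefore, image every coating on your cells with and without serum, using one low-power confocal setting. Rank those giving separate, unsaturated spots in serum by objects per cell, as a ranking for that medium.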